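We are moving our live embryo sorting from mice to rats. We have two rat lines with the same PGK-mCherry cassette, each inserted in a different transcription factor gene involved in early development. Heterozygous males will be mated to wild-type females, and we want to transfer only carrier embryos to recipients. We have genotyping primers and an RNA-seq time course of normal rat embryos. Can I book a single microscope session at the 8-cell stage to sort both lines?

Use your time course before booking, because the lines may need different days. In mice, a PGK knock-in can become visible when its host gene turns on strongly, around eight cells at Pou5f1 but only in blastocysts at Sox2. Choosing one stage because the promoter is shared could make you reject nearly all carriers from a later line.

First, find the stage at which each rat gene shows a strong rise in embryonic transcription. Disregard RNA inherited from the egg and faint early expression. Use that stage as the provisional onset for that line.

Next, predict the red fraction as 0.5 × d, where d is the proportion of carriers you can detect. Expect almost no red embryos before onset and about half afterwards, with dim carriers in between.

Finally, test the prediction, since it comes from two mouse loci and may not hold in rats. Image individually cultured embryos at successive stages beside noncarriers, then genotype them. Book each line for the earliest stage at which carriers separate cleanly.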